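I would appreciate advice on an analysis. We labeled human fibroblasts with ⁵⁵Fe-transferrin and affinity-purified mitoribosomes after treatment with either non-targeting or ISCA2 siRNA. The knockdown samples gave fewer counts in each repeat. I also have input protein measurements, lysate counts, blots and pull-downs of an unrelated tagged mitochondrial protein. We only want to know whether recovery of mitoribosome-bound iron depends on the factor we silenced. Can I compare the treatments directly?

Yes, go ahead with the ordinary comparison. These assays run into trouble when a core factor such as ISCU2 is depleted. Cells then import excess iron, which accumulates in mitochondria and can contaminate the resin, so the ligating subunits become the better targets. You silenced ISCA2, a late factor whose depletion avoids that overload, and you need no redesign.

Divide each resin count by the milligrams of input protein. Subtract the corresponding value for your unrelated bait, then express the knockdown as a fraction of the non-targeting sample within each repeat. A consistent decrease shows that recovery of bound iron depends on ISCA2. Your blots will tell you whether fewer intact particles were recovered.

Keep the claim to that dependence. Mitoribosomes carry [2Fe-2S] clusters and probably need late factors because their assembly uses the [4Fe-4S] protein METTL17, so the drop does not identify cluster type.

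Labs do not all see the same responses to these knockdowns. Confirm from the numbers you already have that lysate iron per milligram and control-resin counts are steady.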